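Maltose-binding protein is used to calibrate fluorescence measurements of distance, because it closes by a known amount on binding maltose. Purified from mammalian cells, however, it can arrive shut, probably around a molecule from the host. Maltose then does nothing, and a working hinge looks rigid.

Immunologists face something similar in mice with a mildly overactive immune sensor. The mutation should raise the intestinal signal IL-18, yet mutants can match their normal littermates until both are raised germ-free. Gut microbes induce IL-18 too, probably hiding the mutation's share. In each case, the reference condition has been stimulated from another source.

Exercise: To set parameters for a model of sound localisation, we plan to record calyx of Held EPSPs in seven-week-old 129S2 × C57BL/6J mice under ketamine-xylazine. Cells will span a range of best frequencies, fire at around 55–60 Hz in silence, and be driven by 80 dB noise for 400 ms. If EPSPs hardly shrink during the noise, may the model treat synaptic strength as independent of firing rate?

Solution: The reference period is full of the very events whose effect we want to measure, so much of that effect may be over before we look. Sound corresponds to added maltose, spontaneous spikes to the host molecule or the microbes, and the pre-sound EPSP to the protein wrongly labelled open. That EPSP is probably depressed already. A fixed-strength model would therefore risk missing large changes at low rates, which these recordings never sample.

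Hybrids fire about twice as fast as C57BL/6J mice and show very little further depression. We cannot remove the source as germ-free housing does, because the pathway must stay intact to carry sound, but we can choose where it is weak. Collect the model's data from C57BL/6J mice aged 30–60 days with verified hearing. Divide the EPSP's maximum rate of rise over the burst's last 50 ms by its pre-sound value, and plot this against spontaneous rate. Analyse cells below 20 Hz separately, expecting about 40% depression.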